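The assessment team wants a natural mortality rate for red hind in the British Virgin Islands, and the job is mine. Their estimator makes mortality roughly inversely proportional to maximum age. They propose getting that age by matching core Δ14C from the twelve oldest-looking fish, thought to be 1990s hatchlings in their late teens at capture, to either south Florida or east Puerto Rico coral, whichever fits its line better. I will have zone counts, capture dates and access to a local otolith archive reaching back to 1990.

Both candidate corals lie above most north Caribbean red hind otoliths, so picking the tidier line won't protect me. A high reference puts births too late, cuts maximum age and inflates mortality. Florida's gap in the 1990s is near 5‰, or two years. If a fish of 18 were called 16, my rate would be about an eighth too high.

For Florida, a regional difference in seawater is the leading explanation. For east Puerto Rico, it could be an accident of sampling one colony in certain years, or the coral could be a true record of water richer in radiocarbon. That coral grew near a river, which would have tempted me to predict a low reading. I need to measure the sign as well as the size.

I'll pull 8 to 10 archive samples covering the birth years, with age-0 otoliths where available and adult edges for the rest. I can mill the edges about 0.2 mm deep on the ridges next to the sulcus. Each gets the date halfway through its formation.

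For each coral, my expected age error is −mean(coral − archive Δ14C) / |slope|. I'll turn the confidence limits into years as well, and check whether the residuals drift. A coral survives only if it is within about a year without drift. If neither does, I'll first try enlarging the archive set into my own regression of Δ14C on date, with 95% prediction intervals. I must also confirm that the nursery water matches the reference.

Next I'll date the cores as capture year − zones + spawning fraction of the year + half the core's span, and compare sums of squared residuals with ages unchanged and moved one, two and three years either way. A lowest sum at zero backs the counts. With a close runner-up, I'll carry a possible one-year error into the mortality range. Regional otoliths support ages to about 15 to 20 years, so I'll flag anything older.

I'm ordering the archive analyses first, and the team will get its rate once the reference has been checked against them.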